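A challenge that prevails in artificial conditions may not prevail in real ones. I've been reading about targocil, which stops Staphylococcus aureus growing in broth. In human serum, far more of it can still fail to prevent the bacteria accumulating the wall polymer whose export it blocks. The cause is unknown, but the practical answer is to measure the effect in the setting that matters.

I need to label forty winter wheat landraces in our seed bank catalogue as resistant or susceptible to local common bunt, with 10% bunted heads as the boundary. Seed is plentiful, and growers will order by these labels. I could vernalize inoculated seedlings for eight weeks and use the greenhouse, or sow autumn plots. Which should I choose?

The first route predicts natural performance from a simplified setting, where vulnerability tends to be overstated. Greenhouse and field correspond to broth and serum, though I can't assume a common mechanism. I'd risk branding useful landraces susceptible, and nobody would order them again.

With bunt, the 10% boundary is known to travel badly. Long constant cold and indoor growth defeat some genes that hold outside, with the cold probably to blame. So I'll choose plots, coating seed with about 0.75 g of spores per 100 g and sowing two randomized blocks with checks, for two seasons. "Susceptible" will mean repeatedly above 10% in the field. Anything that fails only indoors gets "unconfirmed".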